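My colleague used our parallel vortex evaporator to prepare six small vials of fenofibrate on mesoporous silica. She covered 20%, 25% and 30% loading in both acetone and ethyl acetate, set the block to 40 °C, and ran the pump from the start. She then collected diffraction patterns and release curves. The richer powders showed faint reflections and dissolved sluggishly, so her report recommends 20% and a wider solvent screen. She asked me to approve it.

The pump was running from the start, so every vial lost its solvent while cool. As in a rotary flask, that favors leftover crystals and slow release, probably because fenofibrate reaches saturation before the pores have taken it up. Her screen never varied temperature, which can count for more than solvent, so retreating to 20% is premature.

I would ask her to repeat the ethyl acetate vials with the pump off and the manifold vented through the condenser to extraction. She should keep them shaking and heat until the liquid boils at 77 °C. Turning up the block while pumping would not achieve this. After the last visible liquid goes, she can dry them below 10 mbar for 30 minutes and determine residual solvent.

Experience with this procedure comes from rotary evaporation, so she should confirm it against her existing powders using two-hour non-sink release curves. She can then choose the highest loading that releases quickly and remains acceptable by both calorimetry and diffraction, when fresh and after storage.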